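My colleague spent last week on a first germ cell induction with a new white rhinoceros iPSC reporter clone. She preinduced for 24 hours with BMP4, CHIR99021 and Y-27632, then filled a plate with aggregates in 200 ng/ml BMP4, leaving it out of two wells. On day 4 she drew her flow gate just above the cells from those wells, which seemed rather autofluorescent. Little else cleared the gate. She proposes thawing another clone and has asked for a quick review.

The clone has not yet had a fair test, because the wells that defined negative may contain the most germ cell-like cells. They received BMP4 and a WNT agonist during preinduction. For some lines that appears to be sufficient added BMP, and continuing it in the aggregates reduces induction. The supposed autofluorescence could be real reporter signal.

She should first redraw the gate using undifferentiated cells and reporter-free cells acquired at the same settings. Reporter-free aggregates will show how much of the brightness really is autofluorescence.

Next she should repeat the induction with the same preinduction and equal replication at 0, 10, 40, 100 and 200 ng/ml aggregate BMP4. The choice should rest on day 4 percentage and on yield, calculated as positive fraction times live cells per aggregate. Sorted cells should express SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2.

Little is known about how many clones behave this way, so an independent repeat should settle the dose. If omission works best, she should adopt it, without concluding that BMP signaling is unnecessary.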